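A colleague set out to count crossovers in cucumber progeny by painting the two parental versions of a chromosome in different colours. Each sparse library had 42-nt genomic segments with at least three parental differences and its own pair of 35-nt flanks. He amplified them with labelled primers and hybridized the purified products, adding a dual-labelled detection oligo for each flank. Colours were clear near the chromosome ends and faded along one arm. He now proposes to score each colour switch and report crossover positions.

Scoring should wait, because a switch within the faint stretch could be misplaced and a short exchanged segment missed entirely. The main correction is to use four secondaries per colour. His probes are double-stranded, and either strand can bind its target. Each library thus displays two flanks and their two reverse complements, and he has detected only half of these.

He should complete each set so that it contains both flank sequences and both complements. All should be 33-mers lacking the 2 nt next to the genomic segment, with that library's fluorophore at both ends. Mixing complementary oligos looks wasteful, but their pairing does not outweigh the additional binding. The maximum rises from three dyes per strand to five.

For the repeat, he should combine about 1 µL of each probe and each 10 µM four-oligo premix in 18–20 µL of hybridization mix. This is denatured as one solution and left on denatured slides overnight at 37°C before routine washing.

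Evidence for the size of the improvement is slim, so equal-exposure controls with zero, two and four secondaries belong in the run. Once the faint arm is readable and an F1 hybrid shows little cross-hybridization, he can score crossovers.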